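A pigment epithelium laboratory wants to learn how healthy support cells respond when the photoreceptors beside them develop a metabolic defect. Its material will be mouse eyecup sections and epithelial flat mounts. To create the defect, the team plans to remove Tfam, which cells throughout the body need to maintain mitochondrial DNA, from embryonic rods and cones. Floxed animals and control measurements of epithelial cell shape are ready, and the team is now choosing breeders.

**Which driver suits this purpose, and why?**

The team needs the 219-kb BAC-Crx-Cre, which shows no detectable recombination in pigment epithelium. The 12-kb promoter Crx-Cre would delete Tfam in the very cells assumed to be healthy, as well as in parts of the brain. Their own mitochondrial failure could then pass for a response to their neighbors.

**How could the choice change the phenotype?**

Deleting an essential gene with the 12-kb line can bring retinal whorls, poor growth, misaligned teeth, and early death. With the BAC line, animals can grow normally and keep orderly retinal layers even if outer segments never form. Both can have badly impaired electroretinograms, so recordings cannot establish specificity.

**What should be checked before interpreting the flat mounts?**

The team should confirm the construct, then use a tdTomato reporter to show recombination in photoreceptors and none in epithelium, noting bipolar labeling too. Stained sections should show TFAM lost from photoreceptors and retained in epithelium. These checks matter because the expected phenotypes are extrapolated from a single gene pair.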